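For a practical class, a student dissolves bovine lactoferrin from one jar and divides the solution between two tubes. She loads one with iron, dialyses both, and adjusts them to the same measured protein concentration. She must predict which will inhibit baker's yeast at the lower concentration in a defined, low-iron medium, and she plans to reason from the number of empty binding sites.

Lactoferrins with equal binding capacity can differ roughly tenfold in antifungal potency when their fragment contents differ.

1. When does counting empty sites mislead? It misleads across products or lots that may be cleaved to different extents.

2. Does that apply here? It does not, because both tubes came from one solution and began with the same fragments. No comparison of sources is needed.

3. What should she predict? The tube without added iron should have the lower MIC, and the loaded one may not inhibit at all. Ordinary parallel dilutions will test this.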